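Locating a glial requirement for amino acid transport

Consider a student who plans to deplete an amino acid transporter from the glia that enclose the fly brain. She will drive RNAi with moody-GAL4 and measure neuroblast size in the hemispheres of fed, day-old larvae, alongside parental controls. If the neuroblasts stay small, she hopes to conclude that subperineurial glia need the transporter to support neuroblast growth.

Her conclusion must cover the cells that the driver labels in the tissue she assays. In these hemispheres, moody-GAL4 labels most subperineurial glia, almost half of neuropil glia and no other glia. The unintended cells number roughly 15 among a hemisphere's 100 or so glia. The RNAi probably reaches both populations, and a growth defect could originate in either. Parental controls do not distinguish between them.

She should begin by crossing her own stock to a nuclear reporter such as UAS-histone-RFP. The offspring must have the same food, temperature and age at dissection as the knockdown larvae. A pattern from older animals, starved animals or the ventral nerve cord is no substitute.

Next she stains for Repo and images about ten whole hemispheres. With the reporter channel switched off, she classifies every Repo-positive nucleus by position and morphology. Subperineurial glia sit at the brain surface, cortex glia lie among neuroblasts and neuronal cell bodies, and neuropil glia border the neuropil. Only then does she reveal the reporter and score each nucleus.

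Two calculations follow. For each subtype, the number labeled divided by the number present gives the driver's coverage. The number of labeled subperineurial glia divided by all labeled cells shows how well the conventional name fits. High coverage alone is insufficient, because a driver can label nearly all of one class and much of another.

If labeling in her stock is confined to subperineurial glia, the conventional name is adequate. If neuropil glia are substantially labeled, she can try repeating the knockdown with a verified driver or GAL80 combination that spares them. A defect that persists would support the subperineurial attribution. Until she has that evidence, she should report any defect as a requirement "in moody-GAL4-expressing cells, which here comprise subperineurial glia and a subset of neuropil glia."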